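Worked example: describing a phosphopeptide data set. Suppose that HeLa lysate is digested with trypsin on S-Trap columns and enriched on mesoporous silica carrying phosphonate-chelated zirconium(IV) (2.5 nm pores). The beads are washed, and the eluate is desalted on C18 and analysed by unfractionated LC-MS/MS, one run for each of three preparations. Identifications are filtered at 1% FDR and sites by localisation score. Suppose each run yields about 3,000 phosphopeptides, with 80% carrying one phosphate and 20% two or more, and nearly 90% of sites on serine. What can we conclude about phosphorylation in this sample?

Imagine we are a phosphate on a HeLa protein. During harvesting, kinases and phosphatases can still change us, but the usual SDS lysis for S-Trap stops them quickly. On serine, threonine or tyrosine we then survive digestion and acidic handling well. On histidine we are largely lost, so the survey covers only acid-stable phosphorylation.

Now our peptide meets zirconium. With one phosphate, it competes for binding and elutes fairly easily. With several, it binds more tightly but may elute poorly, slip through C18, or ionise and fragment badly. Bulky peptides may also struggle to enter 2.5 nm pores. Could this selection matter? A mere twofold difference in recovering multiply phosphorylated peptides would turn our 20% into about 11% or 33%, and differences that large between materials are quite plausible. All three preparations share the bias. Overturning a roughly ninefold serine majority would need far stronger selection between residues than we would expect.

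We can conclude that the sample contains thousands of phosphopeptides and that serine dominates the detected sites, as expected for HeLa. The 80:20 split describes what this workflow identifies, and does not establish the sample's true proportions or site occupancy. To gauge that bias, we would spike in known singly and multiply phosphorylated standards and compare another enrichment chemistry.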